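A measurement with two influences can make a group look exceptional for the wrong reason. In older people, low spinal fluid protein can accompany MRI signs of damaged brain wiring. Yet large fluid cavities possibly produce both, diluting the protein while spilling fluid signal into the images.

In ecology, a low forest score may mean few trees, or simply that the maps merged to produce it disagree. Species from poorly charted regions can thus appear to dislike nearly every habitat. In each field, the way forward is to examine the second influence separately.

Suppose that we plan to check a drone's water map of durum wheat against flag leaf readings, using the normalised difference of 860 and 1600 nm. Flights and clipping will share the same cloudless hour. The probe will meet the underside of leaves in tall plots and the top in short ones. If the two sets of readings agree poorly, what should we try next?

Start with the ground readings, whose viewing side varies systematically between plots. Leaf face is the counterpart of cavity size or map disagreement, although the physics is unrelated. Tall plots will receive a bonus in apparent water, and the drone could be blamed for missing it.

That direction is a peculiarity to be learned: wheat flag leaves reflect more near-infrared from below, and less near 1600 nm. The strong water bands suggest that the top is wetter, so the index is probably picking up structure or composition. Rescan both faces in tall and short plots, and test the index for a paired difference. Then repeat the drone comparison using upper faces, whose indices tend to track the canopy better. Also try water thickness estimated by the PROSPECT leaf model, which is not detectably affected by face.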